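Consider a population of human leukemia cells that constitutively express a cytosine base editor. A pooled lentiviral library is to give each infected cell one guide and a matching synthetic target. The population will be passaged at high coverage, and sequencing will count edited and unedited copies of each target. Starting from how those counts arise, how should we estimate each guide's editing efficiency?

For one guide, let wᵢ be lineage i's share of the cells and eᵢ its edited fraction. Sequencing estimates f = Σwᵢeᵢ.

Permanent edits suggest that waiting can only increase f. However, the weights change too, and f falls if poorly edited lineages gain ground faster than new edits accumulate. High coverage limits random changes in the weights but leaves selection intact.

The algebra permits a decline, and in these cells one occurs. From about three weeks after infection, average editing falls and replicates agree less. Since summing reads gives a depth-weighted average of the harvests, we should sum only over days when f is stable.

To locate those days, sample two separate infections every three or four days. Compare mean editing, replicate correlation at positions 4–8 and correlation between days, excluding late harvests that deteriorate. Discard guides below 100 reads in any retained sample.

With E edited reads and N total reads, the default estimate for each replicate is therefore (E₁₀ + E₁₄ + E₁₇)/(N₁₀ + N₁₄ + N₁₇), where subscripts denote days. Serial harvests share a culture, so recheck agreement between infections, then sum both infections' counts for days 10–17.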